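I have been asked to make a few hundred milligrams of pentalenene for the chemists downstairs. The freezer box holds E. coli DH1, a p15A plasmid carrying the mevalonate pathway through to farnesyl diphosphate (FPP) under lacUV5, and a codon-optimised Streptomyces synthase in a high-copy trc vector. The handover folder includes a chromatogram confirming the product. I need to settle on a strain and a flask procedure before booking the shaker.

I could simply use these stocks, but trc may make too little synthase, even with optimised codons and a strong ribosome-binding site. Leftover FPP would then inhibit mevalonate kinase as well. I could be giving up about two-thirds of my product, so the promoter decision comes first.

1. I will put the synthase alone under T7 on a higher-copy ColE1-type plasmid.

2. That determines my host. Plain DH1 has no T7 RNA polymerase, so I need DH1(DE3).

3. I will keep the p15A lacUV5 plasmid, since I want only moderate expression upstream.

4. I will put the trc construct into DH1(DE3) with that same plasmid as my control. Evidence for the swap covers few enzymes, and some barely benefit, so I want this comparison before I touch the medium. I will try several IPTG levels, remembering that IPTG drives both modules and cannot balance them independently.

5. For preparation, I will start with 500 mL of Terrific Broth containing 4% glycerol per 2 L flask, add 100 mL of nonane, and grow at 30°C for 72 hours after induction. That is workable, though not necessarily optimal.

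6. I will sample at 24, 48 and 72 hours. My titre is overlay concentration times overlay volume divided by aqueous volume, allowing for evaporated nonane.

7. If I can, I will measure soluble synthase and intracellular FPP. More enzyme, less FPP and more pentalenene would tell me the synthase had been limiting. If FPP stays high, I will look at folding or slow catalysis. If it is low with no gain, I will look at precursor supply or expression burden.

8. Finally, I will dry the overlay, evaporate it under reduced pressure and purify on silica with hexanes. This is why I want nonane, as dodecane is much harder to remove.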